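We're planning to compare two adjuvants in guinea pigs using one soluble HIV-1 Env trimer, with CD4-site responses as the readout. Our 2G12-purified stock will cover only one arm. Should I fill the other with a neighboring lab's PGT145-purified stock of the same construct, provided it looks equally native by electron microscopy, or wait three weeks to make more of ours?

Wait and make more. The purification antibody can shift binding at Env epitopes far from its own, even when the trimers all look native. Borrowing would leave you unable to tell an adjuvant effect from an antigen difference.

Before any future column change, split one harvest, process both halves alike, and titrate your CD4-site antibodies and both column antibodies in replicate at equal tag capture. Don't presume which way binding will move.

For these animals, purify more on 2G12, pool it with your stock and dose both arms from that pool.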